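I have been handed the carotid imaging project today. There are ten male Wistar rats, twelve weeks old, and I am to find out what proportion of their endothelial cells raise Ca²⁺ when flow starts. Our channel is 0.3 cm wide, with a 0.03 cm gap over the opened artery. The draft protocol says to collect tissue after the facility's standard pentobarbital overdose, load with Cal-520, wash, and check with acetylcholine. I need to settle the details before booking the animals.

The line I most need to change is the overdose. I can see why it was chosen, as it leaves the neck undamaged, but which bottle does the facility use? Pentoject can shut down nearly the whole flow response, while the same dose of Euthatal leaves it working. Excipients might be responsible, though that is unproven.

Could I rely on the wash? No, the suppression survives it. Nor would acetylcholine warn me. Shear seems to work through the endothelium's own acetylcholine release, and adding the agonist would jump past that. I could end up calling ten apparently healthy arteries insensitive to flow.

So I will book rising CO₂ at our approved fill rate, with femoral exsanguination to confirm death, and note the method and any drugs for each rat. If the facility requires pentobarbital, I will copy down its brand, manufacturer, batch and excipients, then check its flow responses against CO₂ in a few animals first. A replacement product would need its own check. What is known rests on one laboratory and this one type of preparation, so I cannot assume other brands are safe.

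I will make saline each morning with 5 mM glucose and 2 mM pyruvate, since forgetting pyruvate would cost roughly a quarter of the peak.

For shear, I want 2–2.5 dyn/cm² from 6ηQ/(wh²). Taking viscosity as 0.007 poise for warm saline and flow as 0.015 cm³/s, I get (6 × 0.007 × 0.015)/(0.3 × 0.03²), or about 2.3 dyn/cm². That means setting the pump to 0.9 mL/min. With no agonist present, I expect almost every cell to respond, repeatably at 20-minute intervals.

Finally, I will give 100 nM acetylcholine on its own and report both percentages. Two failures would send me back to my dissection and loading. A flow failure alone would send me to the perfusion line and the drug record.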